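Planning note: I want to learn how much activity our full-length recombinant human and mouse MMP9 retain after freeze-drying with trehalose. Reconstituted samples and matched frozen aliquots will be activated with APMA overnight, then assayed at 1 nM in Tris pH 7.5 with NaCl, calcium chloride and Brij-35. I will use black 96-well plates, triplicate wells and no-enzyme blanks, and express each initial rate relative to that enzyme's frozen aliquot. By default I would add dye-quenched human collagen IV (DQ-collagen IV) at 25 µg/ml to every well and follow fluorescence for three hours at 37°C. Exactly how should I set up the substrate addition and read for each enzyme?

We want a ratio of two slopes for each enzyme, so let's ask what could make that ratio meaningless. Human and mouse MMP9 may have different specific activities, but each is compared with its own frozen aliquot, so that cancels. Overnight APMA may cause some autolysis, but matched samples receive the same treatment. Trehalose carryover should be negligible after dilution to 1 nM, and the buffer supplies calcium and a detergent to limit adsorption.

What doesn't cancel is a denominator barely above the blank. MMP9 is called a type IV collagenase, but it cleaves denatured collagen much more readily than native collagen IV. Signal from DQ-collagen IV may therefore depend considerably on how much of that lot is unfolded, and we can't assume that both orthologues attack it equally well. At only 1 nM, we could finish three hours with one or both frozen controls giving a shallow drift. Triplicates and blanks would document the problem without rescuing the measurement, and a substantial loss on drying could disappear into the noise.

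We don't know that collagen IV would fail, but we also have no need for it, since our question concerns retained activity. DQ-gelatin is efficiently cleaved by both enzymes, engages their gelatin-binding fibronectin repeats and uses the same optics. Its faster turnover means that we must catch the early part of the curve.

Weak signal is a real and avoidable risk, so we switch both enzymes to DQ-gelatin. We put 50 µl of 2 nM activated enzyme in each well, warm to 37°C, and start with 50 µl of prewarmed 50 µg/ml substrate, giving 1 nM and 25 µg/ml. Blanks receive matching buffer and APMA. We read immediately at about 495 nm excitation and 520 nm emission, every minute for an hour, at a fixed gain below saturation. We then fit only the initial linear portion, subtract the blank slope and divide by the matching frozen rate.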